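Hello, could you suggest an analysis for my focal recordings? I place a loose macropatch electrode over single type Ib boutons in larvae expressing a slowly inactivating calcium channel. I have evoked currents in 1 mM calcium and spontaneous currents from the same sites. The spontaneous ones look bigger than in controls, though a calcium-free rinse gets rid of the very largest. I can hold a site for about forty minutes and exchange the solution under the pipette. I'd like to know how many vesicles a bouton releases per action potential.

Calibrate each site with its own evoked currents, recorded in calcium low enough that most stimuli give nothing. Your rinse removes the obvious outliers, but the remaining events may still contain multiple vesicles, as they may in TTX. Dividing by them would undercount release.

First record the mean current in 1 mM calcium. Without moving the pipette, reduce calcium until failures reach about 80%. Find that concentration independently for mutants and controls, because a level that suits controls can leave mutants releasing multiples.

Next, give some 500 stimuli well above threshold and measure events at the synaptic latency. The center of the lowest amplitude peak clear of the failures is your quantal current. Divide the 1 mM mean by it. Focal amplitudes depend on seal and position, so discard sites where either changes.

Finally, try still less calcium, which should add failures without moving the peak. Support for multivesicular minis is indirect and comes from intracellular recordings, so compare each site's minis with its peak. Where they agree, the minis will serve.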